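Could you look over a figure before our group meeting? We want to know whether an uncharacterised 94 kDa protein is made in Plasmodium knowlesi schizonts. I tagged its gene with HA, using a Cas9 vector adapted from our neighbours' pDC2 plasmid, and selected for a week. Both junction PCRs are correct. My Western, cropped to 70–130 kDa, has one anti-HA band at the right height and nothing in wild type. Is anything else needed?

Yes, because that band could come from Cas9. In P. falciparum, 3xHA-Cas9 from pDC2 vectors can survive brief selection, giving bands around 168 and 95 kDa. The smaller is presumably a breakdown product. Wild type lacks both. Test whether this happens in your species:

1. Look for HA on Cas9 in your vector map, and uncrop the image.
2. If it is tagged, run a long gel including schizonts expressing that Cas9 without your tagged protein. Confirm their 168 kDa band.
3. Claim expression only for a band neither control contains. If bands coincide, blot a verified Cas9-free clone.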